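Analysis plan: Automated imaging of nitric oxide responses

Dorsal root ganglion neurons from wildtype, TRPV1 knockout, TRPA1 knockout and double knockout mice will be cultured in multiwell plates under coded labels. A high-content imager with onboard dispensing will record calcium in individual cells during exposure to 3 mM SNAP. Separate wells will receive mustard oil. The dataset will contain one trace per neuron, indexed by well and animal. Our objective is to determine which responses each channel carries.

Our primary contrast will be TRPV1 deletion against acute TRPV1 blockade. Genotype differences alone are insufficient because deletion can remove nearly all TRPA1-mediated SNAP responses, most of which persist under an antagonist. High-dose mustard oil can remain effective despite this loss, so it will not count as proof of normal TRPA1 sensitivity.

1. We will record five minutes of SNAP exposure and plot a histogram of fold changes. The first minimum beyond the background peak will define responders. Onsets will be divided into fast and slow at about one minute, subject to our observed latencies.

2. Wildtype wells will receive vehicle, 1 µM BCTC against TRPV1 or 100 µM AP-18 against TRPA1, beginning three minutes before SNAP. We expect fast responses to need TRPV1 and slow responses to need TRPA1.

3. A pilot will measure amplitude and percentage responding in every genotype, since normal counts can mask smaller signals. Obtaining k responders at rate p requires roughly k/p cells. We will not expand a group whose rate matches the double knockout, because that may only accumulate background.

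4. If BCTC suppresses fast responses and spares slow ones, while deletion removes both, our working interpretation will be impaired TRPA1 function in the knockout.

5. We will attempt restoration by activating PKA and PLC with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. Every genotype will have treated and untreated wells. Even partial recovery would show that slow responses can occur without TRPV1.

6. Attributing that recovery to TRPA1 will require sensitized double knockouts to remain at background while responding to ATP.

The dependence has little independent support, its mechanism is untested, and results across laboratories are mixed, so the pilot must establish whether it applies here. We will not extrapolate to sensitized tissue or other weak agonists, as lidocaine and hemin remain effective in many neurons lacking TRPV1.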